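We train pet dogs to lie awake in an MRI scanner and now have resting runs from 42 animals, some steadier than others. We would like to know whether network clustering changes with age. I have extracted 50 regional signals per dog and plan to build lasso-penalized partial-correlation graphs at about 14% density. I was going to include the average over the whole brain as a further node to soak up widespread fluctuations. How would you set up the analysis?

Head movement in fMRI produces signal changes shared across much of the brain, and a penalized network does not reliably remove them just because their average is a node. In people, graphical lasso metrics follow motion at roughly 5–25% density, and the added node brings essentially no relief. Prior regression does reduce the dependence, possibly because it involves no shrinkage.

After removing drift, tissue signals and motion terms, fit x = a + b·g + e for every region, where g is that dog's whole-brain average. Estimate the graph from the residuals e alone. Build a second set without this step, as it could distort age differences.

This is unconfirmed in dogs, so test it. Tune each animal's penalty to common densities spanning about 2–50%, correlate clustering with mean framewise displacement calculated for a canine head radius, and compare the two sets by a paired bootstrap over dogs.

Finally, fit clustering ~ age + mean displacement + mean pairwise correlation. If steadiness changes with age, this adjustment may remove some real aging effect too.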